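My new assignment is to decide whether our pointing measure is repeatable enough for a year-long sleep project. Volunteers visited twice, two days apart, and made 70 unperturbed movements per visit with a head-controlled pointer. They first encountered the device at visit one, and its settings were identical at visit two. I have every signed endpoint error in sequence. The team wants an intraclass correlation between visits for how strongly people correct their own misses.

These series come from two overlapping processes: people learn how head rotation maps to the screen, and they respond to their own scatter. The first produces big errors of one sign, probably mostly at visit one. Using all trials would depress that visit's rates by differing amounts, so a stable trait could look unreliable simply because people remembered the device.

I therefore need a separate steady-state window for every person at every visit. Beginning with trials 61–70, I will lengthen the window toward trial 1, each time computing a bisquare mean and its 95% interval width, 2·t(0.975, n−1)·SE for n trials. The narrowest wins. There I will robustly regress the next change in error on the present error, with an intercept, and note the negated slope, its interval and the trials.

Before correlating those rates, I will flag windows that are brief, sloping or off zero. Since the rule leans mainly on simulations, I will repeat the calculation with later starts. I also want shuffled baselines, because this index sits near one for independent noise.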